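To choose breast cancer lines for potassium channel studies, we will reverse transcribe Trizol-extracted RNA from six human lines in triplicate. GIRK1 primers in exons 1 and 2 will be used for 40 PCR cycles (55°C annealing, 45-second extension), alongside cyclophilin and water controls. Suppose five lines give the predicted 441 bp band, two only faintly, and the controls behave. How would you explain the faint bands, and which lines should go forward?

The primers sit in different exons, which matters because Trizol preparations often carry some genomic DNA. Could that DNA account for a faint band after 40 cycles? A genomic product would have to include the intervening intron, making it much longer than 441 bp and poorly amplified in a 45-second extension. A band of the predicted size therefore points to spliced GIRK1 transcript, and the clean water controls argue against contaminated reagents.

The faint bands most likely mean that those two lines contain little GIRK1 mRNA. Cyclophilin amplified normally, so failed extraction or reverse transcription is unlikely. By 40 cycles, reasonably abundant targets are usually near plateau, and a product that remains weak across triplicates suggests few starting copies, although endpoint intensity cannot give a fold difference.

Take the three lines with strong bands forward for protein and channel studies. Keep the line with no detectable band as a negative comparator, and hold the two faint lines in reserve as probable low expressers.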